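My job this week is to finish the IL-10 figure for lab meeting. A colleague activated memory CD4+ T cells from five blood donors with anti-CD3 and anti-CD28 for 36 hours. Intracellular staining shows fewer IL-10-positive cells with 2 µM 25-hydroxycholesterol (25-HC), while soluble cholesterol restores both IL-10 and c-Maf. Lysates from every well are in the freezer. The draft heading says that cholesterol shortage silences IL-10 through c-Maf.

Before I keep that heading, I need to know whether the rescued cells were still inhibited. I would instinctively expect extra cholesterol to deepen SREBP-2 repression, yet in the presence of 25-HC it can do the opposite.

The lysates therefore come first. I will run LDLR, HMGCS1, FDFT1 and DHCR7 qPCR on vehicle, both single treatments and the double treatment. Each target Ct minus its reference Ct gives ΔCt, and I will plot 2^(−ΔCt) relative to that person's vehicle sample.

If the double treatment leaves the genes down, bypass is plausible, though I still want a cholesterol measurement before writing "shortage". If they come up, I cannot choose among supplied cholesterol, resumed synthesis and neutralised 25-HC. My heading then becomes "IL-10 tracks expression of the cholesterol biosynthesis pathway".

For independent support, I will propose an atorvastatin titration near 5 µM, with and without 250 µM mevalonate. I am also removing "through c-Maf", since recovering alongside IL-10 only makes it a candidate.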